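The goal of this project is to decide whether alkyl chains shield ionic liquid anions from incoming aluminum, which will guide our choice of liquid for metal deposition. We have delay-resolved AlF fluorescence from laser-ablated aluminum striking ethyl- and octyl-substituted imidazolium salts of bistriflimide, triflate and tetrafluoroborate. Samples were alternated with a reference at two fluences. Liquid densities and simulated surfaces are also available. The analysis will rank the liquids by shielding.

Assess shielding within each anion, using its measured ethyl salt yield as the baseline. Triflate gives roughly a tenth of bistriflimide's AlF even when similarly exposed, while tetrafluoroborate roughly matches bistriflimide with much less exposure. A common conversion from signal to exposure would therefore credit triflate with shielding that it does not have.

Integrate each trace, stopping before wall-scattered AlF returns, and normalize to its reference at identical fluence. Then calculate the octyl-to-ethyl yield ratio for each anion. Omit this ratio wherever triflate is too faint to quantify.

Compare each ratio with the corresponding ratios of bulk fluorine number density and surface exposure. Define exposure as fluorine's share of solvent-accessible area, counting only atoms first hit by a 0.18 nm radius probe dropped along the beam.

A ratio near the bulk limit suggests little shielding, probably because fast projectiles penetrate the chains. A shift toward the surface limit at lower fluence suggests shallower sampling. Values far below both indicate chemistry. This interpretation rests on few liquids and one apparatus, so check it at both fluences and do not extend the ranking to other aluminum sources.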